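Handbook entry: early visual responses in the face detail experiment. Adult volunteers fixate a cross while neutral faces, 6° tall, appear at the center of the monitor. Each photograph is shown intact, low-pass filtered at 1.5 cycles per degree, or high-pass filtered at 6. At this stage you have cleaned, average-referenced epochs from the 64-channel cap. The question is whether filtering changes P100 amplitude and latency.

The customary O1/Oz/O2 average can mix up different deflections here, because small, central high-pass faces can drive all three sites negative during the P100 window. Adding lateral channels to that pool invites cancellation in one condition alone.

1. Plan on PO7 and PO8 for all conditions, since removing only Oz leaves two suspect sites.
2. Plot each condition's grand average at all five electrodes, with scalp maps near 100 ms, because a collapsed average can conceal the reversal. Keep sites that peak positively in every condition, regardless of effect size. Findings elsewhere are mixed, so these plots decide.
3. Set one window, initially 60 to 140 ms, and extend it until every peak has room on both sides. Labs disagree on whether the high-pass peak is earlier or later, smaller or larger.
4. Record the highest local maximum's amplitude and latency per participant, condition and electrode, since a simple maximum may be just the window's edge.
5. Flag absent peaks, and confirm that picks precede the N170 at P7/P8, to exclude rebounds.
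6. Analyze spatial frequency and hemisphere within participants, since everyone supplies every combination.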